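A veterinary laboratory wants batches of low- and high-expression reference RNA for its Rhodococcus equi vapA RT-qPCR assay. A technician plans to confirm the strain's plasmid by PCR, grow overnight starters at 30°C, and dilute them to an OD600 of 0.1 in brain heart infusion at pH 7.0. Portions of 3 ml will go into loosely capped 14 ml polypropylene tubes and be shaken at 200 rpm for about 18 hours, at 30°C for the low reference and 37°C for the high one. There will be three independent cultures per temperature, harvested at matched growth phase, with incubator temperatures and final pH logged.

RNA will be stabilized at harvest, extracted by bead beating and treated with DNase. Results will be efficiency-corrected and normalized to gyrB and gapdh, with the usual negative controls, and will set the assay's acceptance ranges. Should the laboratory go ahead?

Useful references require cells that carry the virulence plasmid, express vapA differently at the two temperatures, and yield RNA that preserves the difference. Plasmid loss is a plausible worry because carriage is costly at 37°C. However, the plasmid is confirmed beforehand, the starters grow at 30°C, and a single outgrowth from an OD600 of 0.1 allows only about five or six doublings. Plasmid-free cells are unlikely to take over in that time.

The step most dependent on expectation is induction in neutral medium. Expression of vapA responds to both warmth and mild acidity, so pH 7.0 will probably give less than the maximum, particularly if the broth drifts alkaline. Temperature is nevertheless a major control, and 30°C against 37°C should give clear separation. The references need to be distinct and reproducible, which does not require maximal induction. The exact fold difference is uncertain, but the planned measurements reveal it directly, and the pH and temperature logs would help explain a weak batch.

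What would show that the low reference is really low, though? Every replicate shares the same broth and tubes, so induction by either would pass unnoticed into the acceptance ranges. Nothing in the protocol singles out the vessel. It took experiments with R. equi to show that some polypropylene tubes strongly raise vapA expression at 30°C. The effect varies between lots and can shrink a contrast of a hundredfold or more to a few fold, with temperature and pH both correct. The evidence is narrow and the mechanism unknown, but growing the strain at 30°C in these tubes beside glass would reveal it.

The laboratory should go ahead only after changing to loosely capped glass tubes for all cultures, including starters, since other plastics can behave similarly. The matched harvests, extraction and normalization can stay as planned. Before fixing acceptance ranges, it should confirm that the two references differ on the order of a hundredfold.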